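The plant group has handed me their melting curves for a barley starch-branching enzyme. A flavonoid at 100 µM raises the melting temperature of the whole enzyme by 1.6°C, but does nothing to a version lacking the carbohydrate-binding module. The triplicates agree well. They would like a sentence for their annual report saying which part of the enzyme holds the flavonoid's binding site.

Before I write that sentence, I need to know whether something merely greasy would behave this way. A detergent can also give a 1–2°C shift that vanishes with a domain. I'll run 100 µM CHAPS beside the flavonoid on both constructs, matching buffer and DMSO. Detergents can raise or lower melting temperatures, and findings vary between labs, so I must measure the sign and size for this enzyme. Matching patterns would leave the site unproven. Either way, I'll name the module only if an independent assay, such as surface plasmon resonance, shows saturable binding with sensible stoichiometry.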